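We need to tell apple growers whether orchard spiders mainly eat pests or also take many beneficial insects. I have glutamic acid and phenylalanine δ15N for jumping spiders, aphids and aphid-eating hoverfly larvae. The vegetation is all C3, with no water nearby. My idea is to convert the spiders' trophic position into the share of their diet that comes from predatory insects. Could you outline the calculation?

A quick pass with the standard equation would make the spiders look more helpful than they are. One drawing half its protein from predatory insects belongs at 3.5 but would score about 2.75, suggesting that it eats none. The reason is that spiders appear to enlarge the glutamic acid minus phenylalanine gap, G, by around 1.9‰, whereas insects add around 7.6‰.

First, place each insect group with TP = 1 + (G + 8.4)/7.64.

Next, place the spiders with TP = 2 + (G + 8.4 − 1.89)/7.64, which restores the missing three quarters of a level.

Then estimate the protein share from predators as (TP_spider − 1 − TP_aphid)/(TP_hoverfly − TP_aphid), using the calculated prey positions.

Give growers a range. The spider increment is not firmly established, and its 1.39‰ standard deviation alone shifts the share by nearly 20 percentage points. Spider G minus aphid G offers a rough upper limit on that increment in your orchard. Bear in mind, too, that meals of other spiders will be undercounted.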